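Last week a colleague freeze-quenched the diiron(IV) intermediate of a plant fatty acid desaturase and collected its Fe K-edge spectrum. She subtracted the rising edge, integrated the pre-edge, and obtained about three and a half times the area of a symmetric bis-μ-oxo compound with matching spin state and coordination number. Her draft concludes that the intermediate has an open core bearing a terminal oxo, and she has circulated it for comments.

The draft should claim only that at least one iron is far from centrosymmetric. Unequal bridges also increase 3d–4p mixing and can roughly quadruple a closed core's calculated area, even at matching spin and coordination. That estimate rests on one model, so check it with your ligands. To decide, obtain the EXAFS Fe–Fe distance and a Mössbauer spectrum. A separation of at least 3.2 Å with one narrow doublet would support opening. About 2.8–3.0 Å with widely separated isomer shifts would favor a distorted closed core. Calculating more areas cannot settle this.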